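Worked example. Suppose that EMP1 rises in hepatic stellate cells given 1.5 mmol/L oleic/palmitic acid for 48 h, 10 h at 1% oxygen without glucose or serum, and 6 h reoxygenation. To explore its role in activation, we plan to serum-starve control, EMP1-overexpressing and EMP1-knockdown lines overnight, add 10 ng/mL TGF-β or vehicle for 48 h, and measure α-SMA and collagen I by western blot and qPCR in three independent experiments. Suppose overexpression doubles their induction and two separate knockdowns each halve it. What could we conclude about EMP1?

I have two observations to connect: EMP1 rises after fat loading with hypoxia and reoxygenation, and changing EMP1 alters the response to TGF-β. My first question is whether switching stimuli undermines the second experiment. TGF-β at 10 ng/mL is a strong, direct signal that won't reproduce the lipid and oxidative stress of the injury model, and it may give different levels of both EMP1 and activation.

For that mismatch to change the answer, though, the conclusion would have to depend on TGF-β reproducing the injury. Here EMP1 is manipulated directly, every line receives the same stimulus, and each has its own vehicle comparison. TGF-β is also a central driver of stellate cell activation, so it is a suitable test of whether EMP1 affects that process. Nor has the dose saturated the readout, since overexpression still doubles the induction. The choice of stimulus limits how far I extend the finding, but it doesn't explain away the differences.

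I would also consider whether the engineered lines differ for reasons unrelated to EMP1. That would require two separate knockdowns to produce similar off-target effects, and overexpression to produce an unrelated effect in the opposite direction. With both markers agreeing at the RNA and protein levels, I find that unlikely, provided the intended changes in EMP1 are confirmed.

I would conclude that EMP1 promotes TGF-β-induced activation of these cultured stellate cells, as measured by α-SMA and collagen I. Extra EMP1 amplifies the response, and endogenous EMP1 is needed for its full size. Its rise in the injury model makes it a good candidate for contributing to activation there too. To establish that further claim, I would put the knockdown lines through the fatty acid, hypoxia and reoxygenation protocol and measure the same markers.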